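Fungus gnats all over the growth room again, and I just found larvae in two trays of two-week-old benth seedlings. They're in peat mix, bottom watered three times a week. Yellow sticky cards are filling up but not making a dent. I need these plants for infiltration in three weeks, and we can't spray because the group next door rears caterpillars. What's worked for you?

Your best bet is a Bti drench (Bacillus thuringiensis israelensis, sold as Gnatrol) plus drier peat. Cards only catch adults, while Bti kills the larvae and needs no spraying. Water it in from above at the label rate, freshly mixed, today and every five to seven days for three rounds. Treat every pot in the room. Bti targets fly larvae, but tell your neighbours first, and check you aren't buying kurstaki or aizawai, which kill caterpillars.

Constantly damp peat is probably why they keep returning. Water only when pots feel light, and tip off the excess after 20 minutes. Clear out old plants, clean the drains and seal open bags of mix.

To check progress, lay raw potato slices on the peat and count the larvae underneath after 48 hours. Card counts will lag by two or three weeks. If larvae aren't declining after a week or so, add Steinernema feltiae nematodes, keeping runoff and tools contained because they can infect caterpillars.

Move the two infested trays away from the rest and discard any wilted seedlings. Those still growing well should be fine for infiltration. I'd also sow a backup tray today in fresh, treated mix under fine mesh, which would be usable only a week or so after your planned date.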